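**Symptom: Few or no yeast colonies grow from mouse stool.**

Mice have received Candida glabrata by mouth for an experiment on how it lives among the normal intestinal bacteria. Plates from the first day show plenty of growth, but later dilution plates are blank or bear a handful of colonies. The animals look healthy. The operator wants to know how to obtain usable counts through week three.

**Likely causes**

The mice may be carrying yeast at a level your dilutions miss, or they may have cleared it. Without antibiotics, cecal carriage can last 21 days at around 10³ CFU/g, so a target of 10⁵ is about a hundredfold too high. However, such persistence is documented from just one facility. Loss within 2–6 days also occurs at similar doses, and 5 × 10⁶ cells can be largely gone by day 14. The reason labs differ is untested.

Do not reach for antibiotics first. They boost counts but disturb bacterial competitors and may mask fitness defects.

**Diagnosis**

1. Set up a local wild-type pilot in several filter-top cages of acclimated female C57BL/6J mice aged eight weeks. Keep them on standard chow and plain water from delivery, without antibiotics or immunosuppression.
2. Deliver a single gavage of 10⁸ cells on day 0, with buffered-saline controls in their own cages.
3. Sample each animal's stool on days 1, 3, 7, 10, 14, 17 and 21. Finish with the cecum, the main site of carriage.
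4. Culture weighed samples on chromogenic Candida agar, including neat homogenate.
5. Use CFU/g = (colonies × dilution factor × homogenate volume)/(plated volume × mass in grams). Plating 0.1 mL from 25 mg in 1 mL gives a one-colony limit of 400 CFU/g. Cutting the volume to 0.25 mL, or counting four plates, lowers it to 100.
6. Tabulate the share of mice positive beside log CFU/g so that clearance remains visible.

**Resolution**

The model works if controls stay negative and most inoculated mice reach a plateau that lasts to day 21. Early growth alone may be inoculum passing through. If counts disappear, confirm that the inoculum was alive and the detection limit adequate, then accept that clearance may be genuine. Only true clearance or a need for heavy burdens justifies considering 1 mg/mL ampicillin in the drinking water, at the cost of a changed microbiota. Pilot again for another isolate, species, mouse strain, supplier or diet. Carriage beyond three weeks is unestablished.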